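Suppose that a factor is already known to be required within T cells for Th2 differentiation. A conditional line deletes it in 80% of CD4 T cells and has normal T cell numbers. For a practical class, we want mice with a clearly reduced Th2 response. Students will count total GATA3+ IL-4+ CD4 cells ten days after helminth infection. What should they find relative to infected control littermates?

Deletion is partial, and the response relies on cells stimulating one another, so the spared minority may fail along with the rest, probably for want of IL-4. In a test of where a gene acts, this can erase the difference between deleted and spared cells, and a mixed chimera is needed to decide.

The class, however, is comparing whole animals. If the spared cells respond normally, most potential responders are still disabled. If they fail too, the total falls further. The direction is the same either way.

Students should find fewer Th2 cells in the mutants. Use the line as it stands, and compare totals with those of equally infected littermates.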